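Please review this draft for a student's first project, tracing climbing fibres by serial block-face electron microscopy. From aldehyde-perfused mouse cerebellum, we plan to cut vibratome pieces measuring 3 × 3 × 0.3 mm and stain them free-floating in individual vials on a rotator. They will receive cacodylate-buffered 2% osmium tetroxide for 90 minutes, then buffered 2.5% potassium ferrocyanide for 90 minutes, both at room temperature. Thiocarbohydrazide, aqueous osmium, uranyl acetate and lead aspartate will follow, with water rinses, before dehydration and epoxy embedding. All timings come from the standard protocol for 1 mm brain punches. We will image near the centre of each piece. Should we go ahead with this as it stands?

We are borrowing timings from a different shape of sample, so we start with diffusion distance. Reagents will enter through both broad faces, which stay exposed as each piece tumbles in its own vial. Our centre is therefore 150 µm from a surface, against about 500 µm in a 1 mm punch. Since diffusion time scales roughly with distance squared, we need only about a tenth as long to reach it, and the 3 mm width hardly matters.

Could we still get a pale core? The familiar cause is a dense peripheral band that forms when osmium and ferrocyanide are premixed. We are applying them sequentially, so osmium crosses the tissue before it is reduced. Cerebellar myelin will consume a good deal of osmium, but our short path leaves ample margin.

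We should also ask whether the timings are too long for a thin piece. Ferrocyanide alone gives unbound osmium a chance to diffuse out, and it will leave a slice sooner than a punch. However, ferrocyanide also arrives sooner, and our imaging depth is comparable to the outer part of a punch, which this protocol stains usefully with the same exposure. Thiocarbohydrazide, the second osmium, uranyl and lead then build on the bound metal. Shortening these steps would trade established timings for guesses, when block-face imaging needs heavy staining for both contrast and conductivity.

That leaves physical damage. Osmicated slices are brittle, but 300 µm is thick enough for ordinary careful handling, separate vials prevent collisions between pieces, and a chipped edge would be far from our field. Gas from the thiocarbohydrazide step should be no more troublesome than in a thicker block.

None of these risks gives us a reason to alter the draft, so we can go ahead as it stands.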